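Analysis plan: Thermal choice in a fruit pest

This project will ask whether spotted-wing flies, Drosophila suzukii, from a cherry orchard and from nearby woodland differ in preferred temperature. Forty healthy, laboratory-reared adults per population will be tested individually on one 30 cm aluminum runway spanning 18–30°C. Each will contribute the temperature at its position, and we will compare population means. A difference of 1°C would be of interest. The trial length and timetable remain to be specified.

In single Canton-S Drosophila melanogaster adults on 30 cm gradients, three-minute means resemble 10–20 minute means, and preference warms through the day. If suzukii behaves likewise, long trials would waste time and all-day sessions would confound the comparison, so we will alternate populations within 2–4 pm daily.

Because that timing isn't established for this species, we will first read 12 flies per population at 3, 10 and 20 minutes, varying release points. Drift will mean waiting for a plateau, and wandering will mean averaging readings. If individual readings and the population gap change by much less than 1°C, we will use three minutes.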